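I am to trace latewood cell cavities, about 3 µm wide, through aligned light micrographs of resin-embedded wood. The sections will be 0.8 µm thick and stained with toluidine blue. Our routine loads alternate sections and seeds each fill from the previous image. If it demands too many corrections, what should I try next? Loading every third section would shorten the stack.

Each search here inherits its starting point from the last. In any such chain, removing links makes the remaining ones harder, so fewer steps need not mean fewer failures.

My cavities are narrow targets, and a slight bend or registration error could put a seed in the wall. Thinning the stack further might increase my work and persuade me that the tool is useless.

In myelinated axons under 4 µm, failures per step outgrow the saving: doubling or tripling a 0.8 µm spacing adds roughly 35% or 45% more corrections, probably through missed seeds. Wood cells may be more regular, so for them this is only a suspicion.

My next move will be to restore the omitted sections. I'll follow the same cavities over 25 µm at all three spacings, compare total stops, and keep every section unless skipping lowers that total.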